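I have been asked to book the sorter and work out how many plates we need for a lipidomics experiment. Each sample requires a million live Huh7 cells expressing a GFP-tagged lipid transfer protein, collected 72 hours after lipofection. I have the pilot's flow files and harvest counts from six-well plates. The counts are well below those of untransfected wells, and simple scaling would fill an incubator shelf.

Before I multiply anything, I need to account for the missing cells. Lipofection can set off apoptosis despite serum and antibiotic-free medium, and a percentage from the live gate will not reveal the loss. Blocking caspases from the outset may raise both the number of survivors and the proportion expressing, which would change my plate estimate considerably.

First, I will confirm that the lipid pathway we care about does not depend on caspases. If it does, this approach is out.

Next, I will prepare 50 mM Q-VD-OPh in DMSO. The stock volume is final concentration × well volume ÷ stock concentration, so 100 µM in 2 mL takes 4 µL and brings 0.2% DMSO.

The essential step is to add it to the complete medium 20 minutes before the complexes and leave it there when they go in. Any fresh medium during the first 48 hours gets inhibitor too. At 48 hours I can wash twice and use ordinary medium until the sort.

Little is known about how widely this works, so I will repeat the pilot in triplicate with 10, 30 and 100 µM, matched solvent controls, and untransfected cells. I will collect floating cells, including those removed at the wash, count them along with the attached ones, and measure dye exclusion and GFP. A smaller sub-G1 population would show that apoptosis was suppressed. If the death is independent of caspases, I expect little gain.

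Then I can do the requested arithmetic, using the lowest dose that works fully. Yield per well equals total cells × viable fraction × positive fraction among viable cells. Wells per sample equal one million divided by that yield, with extra for sorting losses.

Finally, rescued cells may remain stressed, which could affect their lipids. Our GFP-only comparison samples will receive identical treatment, and I will interpret signaling lipids cautiously.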